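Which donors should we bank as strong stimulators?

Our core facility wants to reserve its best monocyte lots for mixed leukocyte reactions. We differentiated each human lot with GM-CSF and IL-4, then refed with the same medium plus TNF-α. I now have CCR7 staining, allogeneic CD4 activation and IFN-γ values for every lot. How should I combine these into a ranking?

Hold off on ranking. Continued IL-4 depresses all three readouts during TNF-α maturation, to a degree that varies by donor, so you could reject good lots for being IL-4-sensitive.

Differentiate another aliquot of each, collect all cells and wash them three times in generous volumes of cytokine-free RPMI. Traces matter, so refeeding is no substitute. Give them 48 hours in RPMI with 10% serum and just two cytokines, 20 ng/mL TNF-α and 1000 U/mL GM-CSF. Then rank by CD4 activation against shared responders, using IFN-γ and CCR7 as supporting checks.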